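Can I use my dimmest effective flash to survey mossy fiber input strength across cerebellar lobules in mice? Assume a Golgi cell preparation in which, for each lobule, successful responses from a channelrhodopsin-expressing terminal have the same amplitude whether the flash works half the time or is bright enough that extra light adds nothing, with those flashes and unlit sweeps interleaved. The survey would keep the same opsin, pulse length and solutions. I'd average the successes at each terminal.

Yes, ordinary minimal stimulation is suitable under those conditions.

It becomes misleading when the events following near-threshold light are smaller than the responses on the plateau of the recruitment curve. That happens at mossy fiber to Golgi cell synapses in mouse slices, where the weak-light events also come later, and averaging them understates the connection. The outcome varies from one lab to another, which is why each preparation should be checked with interleaved threshold, plateau and no-light trials.

Your description already includes that comparison, and the successes are equal in size. Working at higher energy would give you the same amplitude, so there is no shortfall to correct. You are also keeping the opsin, pulse duration and solutions fixed, and the comparison covers the lobules you intend to sample.

At each terminal, lower the power until failures are common, collect enough sweeps for a stable mean, and separate successes from failures using consistent detection settings. Then average the successes and compare those values across lobules as you planned.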